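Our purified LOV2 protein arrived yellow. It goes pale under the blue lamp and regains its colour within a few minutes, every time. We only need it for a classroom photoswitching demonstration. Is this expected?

Yes, that's exactly what healthy LOV2 does. The yellow comes from its flavin cofactor, which absorbs blue light. On illumination, the flavin forms a temporary bond with a nearby cysteine in the protein and largely stops absorbing blue, so the sample turns pale. That bond then breaks spontaneously and the colour returns. Full recovery within a few minutes is normal, and repeated cycling shows that the protein is working.

For the demonstration, split it between two clear tubes against white card. Cover one with foil, light the other for 10 to 30 seconds or until it's pale, then switch off the lamp and compare them straight away. The change is hard to judge under blue light, and sunlight can partly switch both tubes, so use modest room lighting. Students can time the recovery, and a phone camera linked to the projector helps those at the back. Point the lamp away from their eyes.

Between classes, keep it wrapped in foil in the fridge, following the supplier's instructions for longer storage and avoiding repeated freezing and thawing.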